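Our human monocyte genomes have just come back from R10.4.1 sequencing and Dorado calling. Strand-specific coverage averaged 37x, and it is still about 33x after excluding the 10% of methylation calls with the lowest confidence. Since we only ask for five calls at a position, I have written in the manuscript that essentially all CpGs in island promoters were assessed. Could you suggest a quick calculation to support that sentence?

Count the positions before making that claim. Rejected calls cluster at certain CpGs, so roughly 10% of island positions could be missing despite your healthy average. That figure is not well established across samples or caller versions.

Keeping your genome-wide cutoff, find the strand-specific positions that started with five or more calls and ended with fewer. Report them as a fraction of all positions within islands, each promoter class and each GC bin, listing initially undercovered positions separately. Unmethylated CpGs seem most vulnerable, so your promoter averages may also run high.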